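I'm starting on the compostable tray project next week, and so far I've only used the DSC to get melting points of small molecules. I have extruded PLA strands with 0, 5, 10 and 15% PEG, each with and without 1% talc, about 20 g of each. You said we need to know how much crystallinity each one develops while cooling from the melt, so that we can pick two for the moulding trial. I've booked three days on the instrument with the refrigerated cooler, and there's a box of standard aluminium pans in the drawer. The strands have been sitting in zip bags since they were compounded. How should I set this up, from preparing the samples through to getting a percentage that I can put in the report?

Use a heat, cool, reheat cycle and calculate crystallinity from the cooling peak.

1. Before your booking, dry a few grams of each strand under vacuum at 40 °C for 24 to 48 hours, then store in a desiccator. Moisture degrades molten PLA and changes how it crystallizes.

2. Cut flat slices of 5 to 8 mg, weigh to 0.01 mg and crimp in your standard pans with pierced lids. Use a matching empty reference and nitrogen at about 50 mL/min, and check indium first.

3. Heat to 200 °C at 20 °C/min and hold for three minutes to erase the processing history. Cool at 10 °C/min to −20 °C, hold for three minutes, and reheat to 200 °C at 10 °C/min. Allow a little over an hour per run.

4. Run all eight, then duplicates in fresh pans from elsewhere along each strand. That takes most of your booking, so start with 15% PEG plus talc to confirm that you get a clear peak.

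5. Integrate the cooling exotherm, usually between 80 and 130 °C, with consistent baselines. Percentage crystallinity is 100 times the enthalpy divided by both the reference enthalpy and the PLA weight fraction. For alpha crystals, the reference is 45.7 + 0.74T − 0.0011T² J/g, with T the peak temperature in °C. For disordered alpha prime, subtract 24.8 J/g. For example, 25 J/g of alpha at 95 °C with 10% PEG and 1% talc gives 100 × 25/(106 × 0.89), or 26%.

6. Assume alpha for crystallization above 120 °C, and alpha prime for weak peaks near 100 °C with 0 or 5% PEG. With 10 or 15% PEG and no cold crystallization peak on reheating, assume alpha even below 100 °C, since PEG favours it. A small exotherm before melting can come from alpha prime grown during reheating. These assignments are provisional, so calculate unclear cases both ways and use X-ray diffraction if your choice depends on it.

7. Cross-check using the reheat: melting enthalpy minus any exotherms should roughly match the cooling enthalpy, often coming out slightly higher. Melting alone overcounts, because crystals also grow during heating. Exclude any PEG peaks below about 60 °C.

Little or no cooling peak for neat PLA is normal. If all eight are flat, try 2 °C/min and check the grade, since PLA with high D-lactide content barely crystallizes.

Report both repeats, the peak temperature, cooling rate, assumed form and reference enthalpy. Favour high crystallinity and a high cooling peak temperature. Moulds cool much faster, so use any remaining time to cool the leaders rapidly to the planned mould temperature and see which crystallizes soonest.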